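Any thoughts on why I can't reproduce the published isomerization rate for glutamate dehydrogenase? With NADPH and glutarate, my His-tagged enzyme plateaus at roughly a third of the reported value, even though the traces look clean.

My first bet is a mismatch in conditions. Isomerizations can slow threefold over 10 to 15 °C, so match the paper's temperature at the cell, then its pH, buffer and salt. Check that it used the same species and isoform, and reported the observed plateau, which usually sums the forward and reverse rates.

Next I'd suspect the tag, which could hinder closure or assembly. Run untagged enzyme alongside yours with fresh NADPH and pH-adjusted glutarate, doubling each to confirm saturation. If both enzymes are slow, suspect conditions. If only yours is, cleave or move the tag and check assembly by gel filtration. Inactive protein usually lowers only the amplitude.

If the gap persists but specific activity matches, use your own rate as the reference and report the conditions.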